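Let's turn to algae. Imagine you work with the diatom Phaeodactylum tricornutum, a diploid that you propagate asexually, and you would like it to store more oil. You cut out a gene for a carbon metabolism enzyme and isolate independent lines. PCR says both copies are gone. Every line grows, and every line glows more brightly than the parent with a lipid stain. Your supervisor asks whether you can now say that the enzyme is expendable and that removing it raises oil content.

You want to say yes, because independent lines shouldn't share an accident. But they all went through the same editing, and they all had to survive without that enzyme. Editing can make most of a chromosome homozygous. We call that loss of heterozygosity, or LOH. If it is what keeps a null alive, you will find it in every line, with thousands of newly homozygous variants that could push oil up or down. Your PCR will look perfect. We don't know how common this is, so you have to look.

Start with your notebook. How many attempts gave how many lines? A poor yield should worry you, but a good one guarantees nothing.

Next comes the part that matters most. Sequence whole genomes from the culture you actually edited, every null, including any you were given, and controls, meaning single-allele deletions and other edits made with the same tools. Take each position where the parent is heterozygous, divide alternate reads by total reads, and plot along the chromosomes. You expect a band around one half. Where it splits toward zero and one, you have LOH. Look closely beside the gene, where a tract might cover only hundreds of bases.

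Now count copies. Take depth in roughly 500-base windows, divide by median nuclear depth, and double it. That tells you whether a copy vanished, was gained, or was replaced by its partner.

Then compare where tracts end and which haplotype stayed. Are controls affected just as often? Suspect the procedure. Only nulls, all keeping one haplotype? Suspect selection, allowing that a few lines can coincide.

So what do you tell your supervisor? With heterozygosity intact and nothing else amiss, the enzyme is expendable under these conditions. With large LOH in every line, neither claim is established. Switch off a covering copy in verified heterozygous cells and sequence the survivors. For oil, compare each null with its own add-back. Rescue shows that the gene affects oil in that line, but cannot tell you whether the parent could live without it.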